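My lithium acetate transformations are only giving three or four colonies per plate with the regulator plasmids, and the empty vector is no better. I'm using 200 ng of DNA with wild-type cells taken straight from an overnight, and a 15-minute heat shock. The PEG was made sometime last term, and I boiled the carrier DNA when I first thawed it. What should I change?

The biggest gain will probably come from using log-phase cells, since a saturated overnight transforms poorly. With the empty vector equally bad, there's no reason to blame your regulators. Assuming this is S. cerevisiae, I'd make these changes together, in order of likely importance.

- Dilute the overnight to OD600 0.2 in 50 ml of warm YPD or 2× YPAD and grow for four to five hours, to about 0.8 to 1.0. Two doublings make a large difference, and this gives enough cells for five to ten transformations.
- Make fresh 50% (w/v) PEG 3350 and cap it tightly, because evaporation changes the concentration and cuts efficiency.
- Extend the heat shock to 40 minutes at 42°C in a water bath, as 15 minutes is short for many strains.
- Boil an aliquot of carrier for five minutes and put it straight on ice, since it can reanneal with repeated thawing.

For each transformation, resuspend about 10⁸ washed cells thoroughly in 240 µl PEG, 36 µl of 1 M lithium acetate, 50 µl of 2 mg/ml carrier and 34 µl of DNA plus water. Your 200 ng is plenty. After the shock, spin briefly, remove all the PEG and resuspend gently in water. Plate 10% and 90% separately, and expect hundreds to thousands of colonies after two to three days at 30°C. Drug selection needs two to three hours of recovery in YPD first, but auxotrophic selection doesn't.

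Run a no-DNA control and a plasmid that works for someone else alongside. If only the borrowed plasmid works, check your preps on a gel and confirm the marker matches your plates. If that fails too, streak a strain carrying the marker to test the plates, then borrow working reagents or use a commercial kit.

If these are fission yeast, keep the 15-minute shock and use a pombe protocol, with log-phase cells from minimal medium and lithium acetate at pH 4.9.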